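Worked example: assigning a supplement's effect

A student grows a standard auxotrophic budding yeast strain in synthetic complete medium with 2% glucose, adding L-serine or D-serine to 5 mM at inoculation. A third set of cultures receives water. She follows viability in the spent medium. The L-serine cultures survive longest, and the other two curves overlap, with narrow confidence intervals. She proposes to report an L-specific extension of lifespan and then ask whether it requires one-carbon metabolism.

Check the dose first, together with the position of the D-serine curve relative to the water control. D-serine becomes a misleading baseline at about 10–30 mM in this medium, where it gives a smaller lifespan extension of its own despite being unable to replace L-serine as a nutrient. The student used 5 mM, where no such benefit is expected, and her overlapping control curves agree. Her reading is right, and the ordinary analysis can go ahead.

Calculate mean lifespan for each replicate culture. Subtract the water-control mean from the L-serine mean and give the confidence interval. Present D-serine as the negative control. Subtracting its mean instead will give essentially the same answer. State that the extension is specific to L-serine at 5 mM.

This concentration also suits her genetic question. Grow strains lacking SHM1, SHM2 or MTD1 with and without 5 mM L-serine, and compare each with its own untreated baseline, since some deletions lengthen life by themselves. Loss of the serine benefit, in a mutant that still responds to glucose restriction, supports dependence on the pathway at this dose.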